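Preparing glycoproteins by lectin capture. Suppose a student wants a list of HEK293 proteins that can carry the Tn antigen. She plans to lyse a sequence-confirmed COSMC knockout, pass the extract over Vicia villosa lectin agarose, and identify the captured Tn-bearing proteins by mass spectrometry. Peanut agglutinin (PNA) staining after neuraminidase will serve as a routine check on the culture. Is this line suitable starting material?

The line is suitable. A COSMC knockout falls short when an experiment requires the complete absence of Core 1, because HEK293 cells retain weak PNA staining through the homolog COSMC2, probably reflecting a small amount of that glycan. Such work calls for removing COSMC2 as well, or the synthase C1GALT1.

Here the objective is to collect proteins bearing Tn. This precursor accumulates abundantly without COSMC, and a trace of Core 1 does not prevent its capture. The student should describe Core 1 as "strongly reduced" and run the enrichment as planned.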